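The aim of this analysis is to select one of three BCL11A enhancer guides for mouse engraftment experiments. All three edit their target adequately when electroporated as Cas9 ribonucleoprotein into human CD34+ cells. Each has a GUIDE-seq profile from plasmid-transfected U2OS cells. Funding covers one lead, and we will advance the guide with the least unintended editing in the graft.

Guides will be ranked on measurements in CD34+ cells. The U2OS profiles could select the wrong lead, because a guide's hits can all be negative in progenitors while sites that escaped tag capture carry indels.

For each guide, we will pool its GUIDE-seq hits with all COSMID predictions having at most three mismatches across the 19 PAM-proximal bases. No candidate will be removed for being negative in U2OS cells.

Each complete panel will be deep-sequenced in CD34+ cells edited under the intended treatment conditions. Donor-matched controls will define background per locus, and faint signals will require confirmation in independent donors. We will then compare the number and indel frequencies of confirmed sites.

Guides with confirmed sites will be retested with high-fidelity Cas9, checking on-target editing and viability before selection. The decision record will list nomination sources, sites tested per nuclease and detection limits.

Support for this precaution is limited, so we will note which source found each edited site. The ranking will not cover unnominated loci, large deletions or rearrangements.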